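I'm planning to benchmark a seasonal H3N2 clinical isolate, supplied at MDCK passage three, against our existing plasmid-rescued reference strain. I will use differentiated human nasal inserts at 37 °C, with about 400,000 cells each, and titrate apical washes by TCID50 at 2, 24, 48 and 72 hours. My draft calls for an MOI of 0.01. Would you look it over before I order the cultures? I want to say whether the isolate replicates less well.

Order enough for three doses. Under your conditions, a passaged isolate can give flattened curves at 0.01 and 0.1 while growing just as well as a rescued virus at 0.001. The rescued virus reaches similar titers across that range, so your draft could report a weakness that vanishes with a tenfold smaller inoculum.

1. Allow eighteen inserts, three per virus at each of 0.001, 0.01 and 0.1 TCID50 per cell, plus a spare for counting.

2. Calculate each inoculum as MOI times cell number. If the count confirms 400,000, use 400, 4,000 and 40,000 TCID50 per insert. Keep your sampling times.

3. Make 0.001 the primary comparison between strains. Then give each virus its own plot, showing all three doses, and see whether the upper doses level off early.

4. If the isolate trails only at an upper dose, request an independently prepared lot and confirm that its sequence matches. Test both lots at 0.001 and that dose, in triplicate, which takes twelve more inserts. You need this because the first experiment reveals dose dependence without explaining it. I would expect the fault to lie in the preparation, with defective interfering particles at the top of my list and other stock material or a dose-sensitive genetic difference further down. Such particles are invisible to your TCID50 assay, compete with intact virus and can induce interferon.

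5. If your lot trails the other only at the upper dose, either retire it or use it at 0.001. Have it assayed for defective genomes before you cite them as the reason. If the lots agree at 0.001 and 0.01 and neither flattens, you can use 0.01 for later work.

Should you add a single-cycle experiment, it will still need a high MOI, and you should compare the lots at that MOI directly. For now, order the eighteen inserts and the spare, and call the isolate a poorer grower on this run only if it also trails at 0.001.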